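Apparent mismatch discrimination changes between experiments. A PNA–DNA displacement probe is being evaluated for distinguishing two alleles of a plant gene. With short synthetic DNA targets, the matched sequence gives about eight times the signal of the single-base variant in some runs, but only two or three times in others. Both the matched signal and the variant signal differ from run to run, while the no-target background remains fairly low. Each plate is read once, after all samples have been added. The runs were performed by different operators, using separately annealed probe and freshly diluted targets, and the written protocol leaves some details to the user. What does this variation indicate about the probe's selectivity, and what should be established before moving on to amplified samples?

The probe can distinguish the alleles, but these runs do not yet establish by how much. The variation most likely comes from the protocol, and neither eightfold nor twofold should be quoted as its selectivity.

Read time is the first suspect. Displacement probes often discriminate kinetically: the matched target reacts first and plateaus while the variant keeps catching up, so the ratio shrinks with time. DNA displaces DNA from PNA slowly, so at tens of nanomolar even the matched signal may still be rising after tens of minutes, or hours with a short toehold. A single read after loading gives each well, and each operator, a different incubation, which can change both signals. Temperature differences add to this.

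Next comes probe preparation. Excess quencher strand can consume target or slow displacement while keeping the background low, so a good blank does not prove that batches are equivalent. Target dilution is the third candidate, since pipetting errors and adsorption change both signals, and excess target can push the variant towards saturation.

To separate these, follow matched, variant and no-target wells in triplicate every 30 seconds for an hour or two, starting them together with a multichannel pipette. Establish the full signal separately by annealing probe with excess matched target, since a slow trace can look finished. If the background-subtracted ratio passes from eight to two in one run, timing could explain the whole spread. Then cross two operators' probe batches with their target dilutions on one plate, and see which preparation any difference follows.

Before using amplified samples, fix the strand ratio, annealing programme, buffer, temperature, addition order and read time in writing. Use aliquots of one probe batch and dilute targets in low-binding tubes. Compare initial rates or a timed early read, and confirm that the alleles remain separated across operators, three days and the expected concentration range. Include a 1:1 mixture for heterozygotes. Because abundant variant can mimic scarce matched target, a second probe for the other allele makes calls much safer. If discrimination stays weak, move the mismatch next to the junction of toehold and duplex, or shorten the toehold. Each base removed can slow the matched reaction by up to about twofold, so recheck the read time.

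Finally, test amplicon-length synthetic targets in PCR buffer. The toehold needs single-stranded target, so plan on asymmetric PCR or lambda exonuclease digestion, with known genotypes as controls.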